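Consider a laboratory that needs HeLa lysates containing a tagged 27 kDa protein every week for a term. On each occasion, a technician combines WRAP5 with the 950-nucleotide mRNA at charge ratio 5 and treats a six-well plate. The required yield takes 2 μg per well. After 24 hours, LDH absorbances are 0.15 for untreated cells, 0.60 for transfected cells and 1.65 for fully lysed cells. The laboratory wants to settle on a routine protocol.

These readings correspond to 100 × (0.60 − 0.15) ÷ (1.65 − 0.15), or 30% toxicity. Since the dose cannot fall, the protocol should specify the age of the particles as well as their composition. Weekly mixing presumes that storage can only do harm, yet assembled WRAP5 particles can lose most of their membrane toxicity over a month in the cold and continue to express well at three months.

Each plate requires 12 μg of mRNA and 36 nmol of peptide. Prepare equal volumes of the two in 5% glucose and dispense the mRNA into the peptide. After half an hour, sonicate for five minutes. Date the tube, place it at 4 °C, and schedule its use between days 30 and 90.

The improvement is not well quantified, so validate the first batch before adopting the routine. Divide one plate among stored particles, fresh particles and the LDH controls. Serum nearly abolishes expression if present during uptake, so add it to 10% only after four hours. Load the 24-hour lysates on the same gel. Accept the stored batch if toxicity falls, ideally well under 20%, and the protein yield still meets the laboratory's needs.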